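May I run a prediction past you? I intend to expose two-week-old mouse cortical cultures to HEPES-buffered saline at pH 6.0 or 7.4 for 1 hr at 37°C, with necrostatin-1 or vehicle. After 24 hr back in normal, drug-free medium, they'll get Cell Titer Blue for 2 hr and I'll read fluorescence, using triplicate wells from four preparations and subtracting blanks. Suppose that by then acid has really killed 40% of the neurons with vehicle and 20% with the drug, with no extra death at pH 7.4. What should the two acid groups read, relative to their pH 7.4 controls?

Let's follow a neuron through. It spends an hour in acid, its cytoplasm acidifies and its metabolism slows. If we added the dye then, living cells could look dead, and acidity would also dim the fluorescent product. But we give it 24 hours in normal medium, ample time to restore its pH and wash out necrostatin-1. Survivors would need a lasting metabolic change of perhaps 15 to 20% to shift our reading substantially, which is unlikely after that recovery. Neurons that have died will reduce almost no dye, and the controls have experienced the same saline and transfers.

We should also ask who else is in the well, because surviving glia reduce resazurin too. If they supplied a tenth of the control signal, we would read 64% and 82%, and a fifth would give 68% and 84%. Halving the apparent injury would require them to supply half the signal, which would mean a glia-rich culture.

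For ordinary neuron-enriched cultures, then, we should expect about 60% with acid plus vehicle and about 80% with acid plus necrostatin-1, each relative to its own pH 7.4 control. Both may sit a few points higher because of glia, with the drug still halving the loss.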